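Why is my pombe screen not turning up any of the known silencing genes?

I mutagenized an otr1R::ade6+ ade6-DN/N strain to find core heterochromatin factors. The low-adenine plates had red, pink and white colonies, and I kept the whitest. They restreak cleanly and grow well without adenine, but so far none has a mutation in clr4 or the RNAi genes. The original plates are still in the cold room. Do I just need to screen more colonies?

Your endogenous allele is ade6-DN/N, and in that background clr4∆, dcr1∆ and ago1∆ are distinctly pink. The familiar description of these mutants as white fits ade6-m210. The mutants you want may well be among the pinks in your cold room.

Since clr4∆ already lacks all H3K9 methylation, a whiter colony cannot have lost more. Near-whites can have defects in Hsp90, Mas5 or RNA polymerase II transcription, though nobody knows why these look whiter. Others simply fail to make pigment. In epe1∆, for instance, stray heterochromatin can shut off ade5 while the reporter stays silent. Reporter RT-qPCR will tell you whether your whites are desilenced at all.

Here is how I would repick.

1. Plate your parent and a clr4∆ strain with the same reporter and ade6 allele under your screening conditions. The color evidence comes mostly from one group and other labs' results are mixed, so check the shade yourself.

2. Pick the pinks that match clr4∆. This is the change that matters most. Keep the whites as a separate collection only if noncanonical regulators interest you.

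3. Restreak beside both controls and compare fresh colonies of equal age. Ignore vigor without adenine, where chaperone mutants beat clr4∆. Give lower priority to isolates that are very slow or temperature-sensitive on rich medium.

4. Run RT-qPCR for tlh or cenH. A large increase points to general heterochromatin loss, whereas RNAi and chaperone mutants keep these mostly silent.

5. Finish with H3K9me2 ChIP at native dg and tlh, relative to act1. Expect background at both for clr4∆-like mutants. RNAi mutants keep the tlh signal and roughly a third to a half of the dg signal. Both classes lose the mark at the reporter, so that site will not distinguish them.

Color only enriches for candidates, and the share of pinks that will be real hits is unknown.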